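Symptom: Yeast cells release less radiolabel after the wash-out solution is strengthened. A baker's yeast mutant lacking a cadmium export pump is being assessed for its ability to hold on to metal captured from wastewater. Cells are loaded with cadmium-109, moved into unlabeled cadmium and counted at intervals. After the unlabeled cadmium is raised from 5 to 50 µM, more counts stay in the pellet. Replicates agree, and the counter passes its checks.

Measure total cellular cadmium by ICP-MS before and after each chase, using parallel nonradioactive cells. Counts cannot show unlabeled metal accumulating. Near the mutant's half-inhibitory concentration for growth (IC50), a chase can overload cells, inhibiting them or diluting the internal tracer. Either slows label loss without proving that total export fell. Determine that IC50 and try several doses, starting around a tenth of it while staying well above the tracer. Reject doses where label loss slows and total cadmium soars. Evidence comes from bacterial zinc, so confirm the pattern in your yeast.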